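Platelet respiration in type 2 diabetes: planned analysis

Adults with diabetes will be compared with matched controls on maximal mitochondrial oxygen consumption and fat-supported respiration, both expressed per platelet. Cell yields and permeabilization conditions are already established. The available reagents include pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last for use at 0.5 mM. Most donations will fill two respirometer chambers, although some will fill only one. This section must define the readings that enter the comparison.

The two outcomes will come from separate chambers. Octanoylcarnitine can suppress uncoupled platelet respiration on NADH-linked substrates, so reading the maximum after every fuel could mistake an assay effect for low capacity.

Primary outcome: Chamber A will never receive octanoylcarnitine. We will record ADP-stimulated capacity (P) with pyruvate, malate, glutamate and succinate, then titrate uncoupler to obtain electron transfer capacity (E). All runs will end with antimycin A, and the remaining consumption will be subtracted throughout.

Secondary outcome: Chamber B will start with ADP and 0.1 mM malate to establish a coupled baseline. Octanoylcarnitine and cytochrome c will follow in that order, and the gain over baseline will define fatty acid oxidation. We will then complete the substrates and uncouple. That rate will count as maximal only if it agrees with chamber A on otherwise identical substrates.

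Pilot: The inhibition is known only from individual traces, with no established magnitude or mechanism. Before enrolment, we will inject octanoylcarnitine or vehicle at the uncoupled plateau and compare 1 − (flux after/flux before), using corrected readings immediately around each injection. A decline alone will not be interpreted as impaired fat oxidation.

Small samples: Single-chamber donations will follow protocol A, since E is primary. A late octanoylcarnitine addition cannot supply the secondary outcome. We will take both outcomes from protocol B only after validating it in a few paired runs.

Quality control: Before antimycin, both chambers will reach a common uncoupled state containing succinate, glycerophosphate and rotenone. Uncoupler will be retitrated after new substrates, particularly glycerophosphate, which can raise the requirement in platelets. A mismatch will prompt a check for insufficient uncoupler. A match will not exclude NADH pathway inhibition, which rotenone conceals. We expect (E − P)/E to be roughly a fifth, with considerable variation. Runs with E clearly below P will be reviewed for inhibition, drift and uncoupler dosing before the groups are compared.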